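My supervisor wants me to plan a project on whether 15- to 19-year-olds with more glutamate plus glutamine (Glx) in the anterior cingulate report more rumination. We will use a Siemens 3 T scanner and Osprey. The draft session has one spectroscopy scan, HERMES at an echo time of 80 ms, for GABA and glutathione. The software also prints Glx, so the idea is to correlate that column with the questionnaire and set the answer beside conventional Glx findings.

This correlation depends on who has more Glx than whom, and that is the weak point. In the adolescent cingulate, with this equipment, neither the HERMES sum nor its GABA difference spectrum reliably ranks people as conventional short-echo-time PRESS does. A link with rumination in one cannot be assumed for the other.

Could I calibrate the column? No, because multiplying it by a factor leaves every teenager in the same place in line. Tissue correction does not reliably restore agreement either.

So the session needs PRESS at 35 ms in the same voxel as the primary Glx measure. With 64 averages at one every 2 seconds, that costs about two minutes, plus setup and a water reference.

Results differ between labs, so I will check ours by calculating Spearman correlations, with confidence intervals, between PRESS and each HERMES estimate. A convincingly strong one would let us use that estimate for ranking, though not for absolute values. I am adding PRESS to the draft today, and rumination will be tested against it.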